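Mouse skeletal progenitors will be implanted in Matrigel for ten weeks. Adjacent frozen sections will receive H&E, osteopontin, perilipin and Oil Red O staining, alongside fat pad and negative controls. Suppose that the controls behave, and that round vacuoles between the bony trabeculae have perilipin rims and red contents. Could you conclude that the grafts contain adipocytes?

Model answer: Round spaces in a mixed tissue invite mistaken identity, since unrelated objects can share a simple form. Pollen software, for instance, can count stray stained blobs as living grains. In Matrigel grafts, holes that are probably leftover gel can likewise be reported as fat.

That error depends on nobody having established what the holes contain. These vacuoles hold neutral lipid and are bounded by a fat-droplet protein, and a pocket of gel would show neither feature. Freezing preserves the lipid, and the controls make both stains interpretable.

The ordinary reading is therefore correct. Some ossicles do contain true fat, and these would be among them. Count the rimmed, lipid-filled vacuoles and report them as adipocytes.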